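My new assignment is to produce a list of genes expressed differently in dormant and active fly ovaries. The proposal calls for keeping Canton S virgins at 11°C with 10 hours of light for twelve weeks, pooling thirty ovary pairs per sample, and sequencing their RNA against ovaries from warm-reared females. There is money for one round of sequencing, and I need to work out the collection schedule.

The gene list will only describe dormancy if the pooled ovaries are arrested. At twelve weeks I should expect yolk in about 70% of these females, despite unbroken cold. Larger, developing ovaries would contribute disproportionately to the RNA, and I couldn't separate them after pooling.

Collecting very early won't solve it either. Around half have yolk at 1–2 weeks, as they do at 6–9. The deep arrest is at 3 weeks, when under one in ten do. That applies to virgins chilled at 3–6 hours old on sucrose-yeast food changed every three weeks. It might not carry over to another diet, so I'll match those conditions.

Dissections are cheap next to sequencing. I'll randomize a pilot cohort across 1, 2, 3, 6, 9 and 12 weeks, with four vials of ten each, and stage the ovaries blind, counting any stage 8 or later oocyte as yolk.

I'll collect at the pilot's dip and inspect every ovary before pooling. If there's no time for a pilot, I'll change the collection to week 3.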